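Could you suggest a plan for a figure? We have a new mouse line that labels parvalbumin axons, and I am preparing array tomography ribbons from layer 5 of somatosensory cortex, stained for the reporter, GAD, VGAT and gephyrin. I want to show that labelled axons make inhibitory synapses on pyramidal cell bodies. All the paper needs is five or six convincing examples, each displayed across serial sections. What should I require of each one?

Require a labelled GABAergic bouton with a clear gephyrin cluster opposite it. Your panel is fine.

Gephyrin causes trouble when people count synapses on these cell bodies, because roughly a fifth to a third show none that can be detected. Not every lab gets the same result, so a counting project should check its own tissue against synapses identified by receptors or ultrastructure. You only need a few positive examples, and a synapse missed elsewhere takes nothing away from one you can see.

Align the sections and outline the pyramidal somata. Follow reporter-positive axons to boutons that touch them, and confirm GAD and VGAT on at least two consecutive sections. Look for a distinct gephyrin cluster directly opposite the bouton, on the somatic side of the contact. Step through the neighbouring sections to make sure the cluster belongs to that soma and not to a passing dendrite.

Take examples from more than one mouse, show the separate channels beside the merge, and describe them as inhibitory synapses made by labelled axons.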